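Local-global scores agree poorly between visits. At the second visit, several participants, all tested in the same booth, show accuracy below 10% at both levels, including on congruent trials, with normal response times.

The response keys were probably reversed in that booth. With two choices, guessing gives 50%, and attending to the wrong level would still give correct congruent responses.

1. Run a few trials there, pressing known keys, and compare the log with the key labels, instructions and scoring file. Check any button box wiring too.
2. If you confirm a reversal, fix it and rescore a copy of the data. Accuracy should exceed 90%. Recalculate response time scores, since your correct-trial filter will have kept only errors.
3. Check every session from that booth, then rerun the retest analysis with and without those participants. Exclude or retest any you can't confidently recode.

If agreement remains poor, check split-half reliability, because local-global difference scores are often noisy. Even with good split-half values, tasks that instruct people which level to report often retest at only 0.3 to 0.4, probably reflecting temporary states.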